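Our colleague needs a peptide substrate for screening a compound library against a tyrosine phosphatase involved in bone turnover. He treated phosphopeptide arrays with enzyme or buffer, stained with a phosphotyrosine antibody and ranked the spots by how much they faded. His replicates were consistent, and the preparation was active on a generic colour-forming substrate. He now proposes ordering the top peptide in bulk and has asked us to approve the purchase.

An antibody sees only the phosphate it can reach, so a faded spot may have been dephosphorylated, covered by bound enzyme or altered by a contaminant. All three can be repeatable and selective, and generic activity excludes none of them. His top peptide could be a tight binder that gives the screen no product. The order should wait for the following work.

1. He should compare buffer, active enzyme and catalytic mutant, with both proteins at one concentration, calculating 1 − (treated signal/buffer signal) for well-stained peptides. Inactive protein can produce the longer hit list, though evidence is too sparse to predict this for his enzyme. Hits common to both need investigation, as cysteine mutants can trap genuine substrates.
2. He should add 100 µM orthovanadate in one repeat and 600 µM soluble phosphopeptide in another. Each should protect the signal, but each can also block binding, so masking remains possible.
3. He should probe treated slides with an antibody to the phosphatase, looking for protein retained at the hits.
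4. He should strip enzyme and buffer slides identically before phosphotyrosine staining, using 20 minutes in 6 M urea, 20 minutes in 3 M urea and water washes. Recovery points to masking, while lasting loss supports chemical change.
5. The purchase depends chiefly on solution tests of his top hits, a randomly picked non-hit and a known substrate. He should stop reactions at several times with 1% trifluoroacetic acid and measure phosphorylated and dephosphorylated peptide by HPLC. The hits should convert while the non-hit stays intact.
6. He should fit initial rates to v = kcat[E][S]/(KM + [S]), with concentrations on both sides of KM, and compare kcat/KM with related phosphatases. The array ranks only what was printed, so if even the winner is slow, structural relatives should guide him to non-protein substrates to try.

We can approve a peptide once it yields product at a useful rate.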